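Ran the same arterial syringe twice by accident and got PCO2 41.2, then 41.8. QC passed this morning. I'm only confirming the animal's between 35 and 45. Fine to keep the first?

Yes, keep 41.2. A difference of 0.6 mm Hg is ordinary repeat variation, QC passed, and both readings are comfortably between 35 and 45. The first run is also the better one to use, since the sample was fresher and had less exposure to air. Note 41.8 as an accidental repeat and carry on.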